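A tissue section stained with Deep Space Black looks spoiled for protein analysis. The staining puts avidin on the very biotin tags needed to collect the proteins. Yet after hot detergent extraction, such sections give profiles resembling unstained ones, probably because avidin unfolds while the covalently attached tags remain.

Similarly, the detergent Tween-20 might be expected to silence an assay that counts membrane vesicles bearing two surface proteins. It can raise the signal instead, probably because each vesicle breaks into several pieces that still carry both markers.

Both expectations confuse the condition of the specimen with that of the small feature being detected. Consider a worked case.

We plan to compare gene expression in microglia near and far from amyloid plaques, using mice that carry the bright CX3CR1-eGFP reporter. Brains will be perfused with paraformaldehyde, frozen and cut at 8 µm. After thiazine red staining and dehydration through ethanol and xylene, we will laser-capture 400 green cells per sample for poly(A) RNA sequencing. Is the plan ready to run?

One step is there to prevent a loss that nobody has tested. Strong signals often outlast processing, so such insurance may bring only costs. Here eGFP corresponds to the biotin tag or vesicle markers, and the solvents to the stain or detergent. The insurance is paraformaldehyde, which will lower RNA yield and quality in already tiny samples.

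Simply deleting it is insufficient, because plain fresh-frozen brain usually fluoresces weakly. However, sucrose keeps these cells identifiable through dehydration with no fixative, possibly by limiting freezing damage and leakage.

Revise the perfusion to 20 ml of phosphate-buffered saline followed by 20 ml of 20% sucrose in that buffer. Soak the brains overnight in cold 30% sucrose, then freeze in isopentane at −40 °C. Before committing the cohort, stain, dehydrate and fully vacuum-dry one slide, checking for recognisable cells and an RNA integrity number above 8.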